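Chytrid spores that fail to grow in a metal-binding inhibitor, despite added zinc, are easily written off as unprotected. Yet zinc can keep them alive but arrested, which becomes apparent only after several days in plain medium.

Similarly, BioID finds a protein's neighbours by fusing it to an enzyme that tags them with biotin. Some true neighbours stay faint, possibly because they expose few lysines to receive the tag. Both assays demand a second ability beyond the property being tested.

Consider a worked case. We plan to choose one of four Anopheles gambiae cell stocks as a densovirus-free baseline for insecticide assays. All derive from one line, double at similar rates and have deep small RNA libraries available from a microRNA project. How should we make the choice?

The libraries look convenient, but they report a virus only through the host's response, and a test with a second requirement misses whatever fails it. Infection corresponds to survival or proximity, and small RNA production to growth or tagging. Choosing by read counts could therefore give us an infected baseline.

Mosquito cells can carry densovirus persistently with essentially no viral small RNAs, even when another infected stock of the line has plenty. Test all four by RT-PCR on random-primed cDNA, using two viral amplicons and a host ribosomal protein gene. Include DNase-treated, RNase-treated and no-reverse-transcriptase reactions to distinguish transcripts from DNA. Choose a stock in which both amplicons are negative and the controls work.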